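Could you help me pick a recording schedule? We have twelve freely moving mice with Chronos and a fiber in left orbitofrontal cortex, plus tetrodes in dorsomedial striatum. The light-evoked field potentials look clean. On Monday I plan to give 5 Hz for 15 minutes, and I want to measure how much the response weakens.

Expect almost no weakening. Slice protocols transfer to only some awake preparations. Here, 5 Hz and theta-burst tend to leave responses near control levels, whereas five minutes of 60 Hz depresses them strongly. Evidence is limited and labs differ, so check in your mice.

Compare 5 Hz, 60 Hz and test pulses alone, recording for 30 minutes before and after. Calculate 100 × amplitude / mean baseline amplitude, average within each mouse, and subtract the controls' change from each protocol's change. Report that difference with its confidence interval.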